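Four hours in chemical stimulants prepares T cells from a mouse's outer brain membrane for cytokine staining. Reportedly, fewer survive if the membrane is digested first, possibly because one stress compounds the other. The general point is that freeing cells from a tissue can alter them before the assay begins.

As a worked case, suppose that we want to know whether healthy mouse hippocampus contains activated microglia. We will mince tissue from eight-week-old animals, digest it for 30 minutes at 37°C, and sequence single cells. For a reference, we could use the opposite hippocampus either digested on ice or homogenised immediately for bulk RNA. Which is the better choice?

The first reference repeats the step that can change the cells, and a comparison cannot reveal what both sides acquire equally. Microglia stand where the T cells did, although the risk here is added stress RNA, which could create an apparently native activated population.

Choose the homogenate. In zebrafish larvae, digestion on ice still elicits heat shock and cold-specific transcription. Mouse brain may do likewise, so matching digests would leave the question open.

Because a homogenate differs in cell composition, also measure new synthesis directly. Add 10 mM 4-thiouridine during digestion, away from light, with an unlabelled digest and, where feasible, an intact labelled control. Fix the cells in 80% methanol, treat overnight with 10 mM iodoacetamide, and quench with DTT. Discard molecules bearing two or more T-to-C conversions, then recluster with the same settings to see whether the activated group merges with the other microglia.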